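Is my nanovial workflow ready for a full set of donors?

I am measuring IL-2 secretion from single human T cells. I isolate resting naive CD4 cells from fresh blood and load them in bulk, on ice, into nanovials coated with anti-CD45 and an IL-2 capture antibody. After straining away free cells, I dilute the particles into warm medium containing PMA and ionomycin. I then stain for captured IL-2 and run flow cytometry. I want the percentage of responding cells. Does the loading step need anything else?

**Best answer:** Your loading is fine as it stands. Trouble arises when cells are already secreting as they are mixed with the particles. Plasma cells, for example, release IgG even on ice and label their neighbors' nanovials, so they are loaded with soluble anti-IgG that is washed out before warming.

Your cells are resting and meet their stimulus only after straining. They have essentially no IL-2 to release during loading, so a soluble blocker would have nothing to catch. Carry on with the ordinary procedure:

1. Remove dead cells and debris on a density gradient, then wash the T cells and cool them.
2. Combine about 250,000 cells in 50 µL with concentrated nanovials, at roughly 1.4 particles per cell. Pipette across the whole pellet for 30 seconds on ice.
3. Add 1 mL of chilled medium that contains no biotin, and give the cells an undisturbed hour on ice to attach.
4. Pour onto a 20 µm strainer and wash off unattached cells with two 1 mL portions of cold buffer.
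5. Turn the strainer over and recover the particles with 2 mL into a buffer-precoated tube. Pellet them at 300 × g for five minutes at 4 °C.
6. Resuspend in warm stimulation medium and rotate at 10 rpm at 37 °C. Leave out brefeldin A and monensin, which prevent secretion.
7. Return the samples to ice, stain for IL-2 and viability, and analyze nanovials holding one live cell.

Expect to need hours of incubation, since these cells must first switch on IL-2 production. The half hour that suits plasma cells would be too short. Use a time course to find when responders are clear but not saturated.

Set your positive gate from an unstimulated aliquot for each donor. Also compare empty particles in the stimulated tube with unused ones, as a routine check on background from the warm incubation. Then report the percentage above the gate.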